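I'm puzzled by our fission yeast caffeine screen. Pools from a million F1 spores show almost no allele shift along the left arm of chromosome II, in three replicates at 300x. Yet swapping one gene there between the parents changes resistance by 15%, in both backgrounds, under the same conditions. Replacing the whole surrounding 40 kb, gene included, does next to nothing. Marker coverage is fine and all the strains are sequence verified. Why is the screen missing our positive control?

Most likely the screen is right, and your gene has a closely linked variant with the opposite effect. The single swap isolates one effect, whereas the 40 kb swap moves both and they cancel. In fission yeast, 40 kb is only about 6 cM on average, so most spores inherit the balanced pair, and more depth or harder selection won't help much.

To find the opposing variant:

1. Take the 40 kb replacement strain and restore just your gene to the recipient's allele. Resistance should move about 15% in the opposite direction to the original swap. If it stays put, suspect a neighbour that masks your gene's effect rather than acting independently.
2. In the single-gene swap strain, add the donor's left or right flank, then keep halving whichever cancels the effect. This works in either case, and three or four rounds should get you to a gene or two. Partial cancellation from both sides suggests several variants.
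3. Confirm the candidate alone and with your gene, in both backgrounds.

If the original swap covered only the coding sequence, try the gene's own promoter and terminator first, since an expression difference could offset a protein difference.

Similar pairs could hide other loci. If you rescreen, first add two rounds of bulk mating and sporulation, keeping populations large and unselected. That roughly doubles the recombinants between close neighbours, though a pair this tight may stay hidden. The benefit varies and may not hold in your cross, so check for new peaks against your F1 pools.

For a working positive control, mix the single-gene swap strain equally with its parent and follow their ratio through the same caffeine selection.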